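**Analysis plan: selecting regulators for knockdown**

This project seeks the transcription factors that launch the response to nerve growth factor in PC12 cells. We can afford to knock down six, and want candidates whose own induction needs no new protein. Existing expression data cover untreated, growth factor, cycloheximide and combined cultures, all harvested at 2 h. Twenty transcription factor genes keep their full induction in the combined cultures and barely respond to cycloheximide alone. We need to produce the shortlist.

We will first retest every candidate at the time it begins to rise. Full induction at 2 h can conceal earlier inhibition, even with a quiet drug-only control, so we could otherwise spend our knockdowns on downstream factors.

Growth factor samples at 0.5, 1, 2 and 4 h will locate onset. At onset and later, we will measure untreated (U), stimulated (S), cycloheximide (C) and combined (B) cultures, using a 10-minute pretreatment at 20 μM and matched exposures. For significant inductions, linear-scale inhibition will be 1 − (B − U)/(S − U). We will flag calls that change when B − C replaces B − U.

Only candidates remaining below 20% inhibition from onset, including superinduced ones, will qualify. Those losing 20–80% early will be set aside as probable second phase even if they recover. Losses above 80% without a drug-only effect will count as clear second phase.

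These are working thresholds, and evidence for such recovery comes from a different cell system. We will inspect each candidate's four curves before ordering reagents.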